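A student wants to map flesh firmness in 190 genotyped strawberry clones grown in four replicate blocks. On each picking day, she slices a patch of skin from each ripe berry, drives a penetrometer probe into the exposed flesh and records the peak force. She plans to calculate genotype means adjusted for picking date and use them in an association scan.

She should map the penetrometer readings as planned.

**1. When can an instrument lose genetic signal for strawberry firmness?**
This can happen when it compresses intact berries, possibly because skin, flesh, size and turgor blend together. Separate nine-point hand scores for skin and flesh then take priority.

**2. Does that concern apply here?**
No. She removes the skin and punctures the flesh, directly measuring the tissue she wants to map.

**3. How should she proceed?**
She should fit genotype as fixed and date as random, test block, and scan the adjusted means.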